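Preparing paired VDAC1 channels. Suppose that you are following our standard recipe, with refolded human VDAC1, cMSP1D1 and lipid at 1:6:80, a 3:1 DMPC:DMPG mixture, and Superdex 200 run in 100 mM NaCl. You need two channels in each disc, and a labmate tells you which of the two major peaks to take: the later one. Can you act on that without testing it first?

Yes, you can with this recipe.

1. Collect the two major peaks into different tubes, because singly occupied discs come off first and doubly occupied discs follow.
2. Apply those identities only to this recipe, because volume does not measure occupancy. The shorter cMSP1D1ΔH5 scaffold puts mostly single-channel discs at about the position of your pairs. A changed recipe calls for counting barrels in each peak, for instance by cryo-EM.
3. Pool the later peak and proceed, because its two-channel content is established under your conditions.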